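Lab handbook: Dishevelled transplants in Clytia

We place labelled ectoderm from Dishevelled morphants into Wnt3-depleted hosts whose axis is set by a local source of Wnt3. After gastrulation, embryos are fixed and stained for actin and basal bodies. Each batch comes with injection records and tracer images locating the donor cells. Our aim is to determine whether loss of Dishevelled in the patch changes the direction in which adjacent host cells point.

The final polarity field arises as cells pass orientation from neighbour to neighbour, so any local cue can have distant effects. Surgery can supply such a cue. A graft that fails to merge may become an aboral pole whatever morpholino it carries, which makes survival alone an inadequate reason to include it.

1. Prepare plenty of controls differing only in the Dishevelled knockdown. Healing fails sporadically, so a small set may miss the problem.
2. Mount without compression and take actin stacks deep enough for side views. Projections conceal raised tissue.
3. Score integration before opening the basal body channel. This is the decisive step. Flag any protrusion, radial rosette or smooth boundary with host and donor cells stretched around it, judging height and elongation against ungrafted ectoderm.
4. Base conclusions on flush, unflagged grafts. Examine the rest separately and log their frequency by treatment, because the morpholino could impair integration.
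5. Measure the distance to the Wnt3 source. A close source can mask reversal, making a negative result uninformative.
6. Calculate atan2(Δy, Δx) from each apical centroid to its basal body, which normally lies orally. List offsets under 1 µm as unpolarised, since their angles mean little.
7. Compare circular means and spreads for the graft and its oral, lateral and aboral neighbours. Count each embryo once, because its cells are not independent.
8. Read flanks, border and shape together, since both causes reverse aboral cells. Artefacts give a radial field that crosses the border smoothly. Strabismus and Flamingo knockdowns leave oral and lateral neighbours normal, with polarity detouring around the patch.
9. Inject morpholino and tracer into one blastomere at about the 16-cell stage. A real effect should appear in flat tissue without surgery.

The reference patterns are provisional, and Dishevelled need not match them. Follow up any pole that forms around integrated knockdowns but not matched controls.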